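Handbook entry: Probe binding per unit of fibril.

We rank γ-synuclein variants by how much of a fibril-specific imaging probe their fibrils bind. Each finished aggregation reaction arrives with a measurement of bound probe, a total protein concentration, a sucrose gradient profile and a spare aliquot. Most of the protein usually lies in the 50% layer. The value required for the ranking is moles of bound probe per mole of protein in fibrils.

1. Do not take the denominator from the 50% layer. Dense oligomers can collect there too, making binding look falsely low.
2. Spin the aliquot in plain buffer at 100,000g for 30 minutes, because this pellets fibrils while leaving those oligomers behind.
3. Subtract supernatant concentration from total concentration to obtain fibrillar protein.
4. Divide bound probe concentration by that difference, so that only fibrils enter the denominator.
5. Fractionate the supernatant on 10–50% sucrose beside fresh monomer, since soluble protein may be assembled. Record anything deeper than that control as oligomer.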